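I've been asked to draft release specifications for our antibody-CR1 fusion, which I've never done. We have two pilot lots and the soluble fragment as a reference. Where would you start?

I'd start with a list of attributes, methods and provisional limits, using ICH Q6B as the checklist. Two lots can't support statistical ranges, so base limits on intended use and assay precision, and tighten them as lots accumulate.

First, set aside your better-characterized pilot lot as an interim reference, in single-use aliquots at minus 80 °C. The soluble fragment is a useful assay control, but it differs in valency and lacks the antibody, so it is a poor potency standard. With two CR1(1-10) arms, expect roughly twice its molar potency in the classical pathway but perhaps tenfold in the alternative, probably from binding neighbouring C3b. Measure your own ratios before setting any limit against it.

Reasonable opening limits are concentration within 10 percent of target, at least 95 percent monomer by SEC and at least 90 percent purity by reduced CE-SDS, watching for clipped CR1. Confirm identity by peptide map. Include potency tests for antigen binding and complement inhibition, each initially at perhaps 70 to 130 percent of the reference lot if precision allows. Test the two pathways separately, since a clipped lot could pass the classical assay while losing much of its alternative pathway potency.

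Add appearance, pH, osmolality, host cell protein, residual DNA and protein A, bioburden and endotoxin. Injectable drug product also needs sterility and particulate testing, with endotoxin usually limited to 5 EU/kg per hour for intravenous dosing. Charge profile and glycans can be "report result" for now, but track sialylation because it can affect clearance.

Before circulating the draft, run both lots and a stressed sample through the methods to see whether your limits separate good material from bad.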